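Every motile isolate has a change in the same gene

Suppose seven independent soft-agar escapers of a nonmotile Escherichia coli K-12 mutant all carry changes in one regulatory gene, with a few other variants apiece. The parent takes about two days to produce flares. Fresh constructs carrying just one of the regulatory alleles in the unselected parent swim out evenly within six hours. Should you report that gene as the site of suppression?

Report it as the site of suppression, and name the rebuilt allele as a demonstrated suppressor.

A recurrent gene is doubtful when recurrence is the only evidence and the selection also acts on normal cells. For example, Listeria monocytogenes EGD-e picks up fliM mutations in soft agar both in rsbX-deletion escapers and at wild-type edges, while the probable suppressors lie in assorted SigB-pathway genes. With only a hit count, you would need to sequence identically selected wild type and look for pathway convergence before choosing.

Here, the fresh constructs settle the matter. They contain the allele without the escapers' other variants, and they swim within hours, long before spontaneous flares appear. The allele is therefore sufficient to restore motility. Even if it also helped wild type spread, it would still suppress this defect, so selecting and sequencing wild type could not overturn your conclusion.

Show the constructs beside the unmodified parent at six hours, list the other isolates' alleles as supporting evidence, and move on to studying how the suppression works.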